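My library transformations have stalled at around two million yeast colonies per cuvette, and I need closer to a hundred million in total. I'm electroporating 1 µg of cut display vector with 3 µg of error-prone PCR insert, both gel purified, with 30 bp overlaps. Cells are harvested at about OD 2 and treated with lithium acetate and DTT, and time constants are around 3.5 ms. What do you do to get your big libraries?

I'd scale up to 4 µg vector and 12 µg insert per cuvette and pool five to ten cuvettes. Your time constant is fine. Extend the overlaps to about 50 bp, and avoid UV during gel purification, which can ruin yields. Ethanol precipitate the DNA into under 20 µL water.

Harvest 100 mL at OD 1.5 to 1.6, condition in 0.1 M lithium acetate with fresh 10 mM DTT for 30 minutes at 30°C, then wash and resuspend to 1 mL in cold 1 M sorbitol with 1 mM calcium chloride. Pulse 400 µL per 2 mm cuvette at 2.5 kV and 25 µF. Recover immediately in 1:1 YPD and 1 M sorbitol for an hour.

Pilot one cuvette alongside a vector-only control. Even at five million each, twenty cuvettes gets you there.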